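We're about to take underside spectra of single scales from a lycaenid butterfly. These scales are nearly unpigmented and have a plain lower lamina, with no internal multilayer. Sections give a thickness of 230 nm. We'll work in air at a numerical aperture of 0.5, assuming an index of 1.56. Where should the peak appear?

Your forecast depends on treating a biological structure as a perfect slab. Approximations like that can preserve a pattern while displacing all of it, and the calculation itself gives no warning. Yours yields about 465 nm, including the illumination cone. A redder peak might then tempt you to infer an unusual material.

In nymphalids, measured features can lie 40–80 nm beyond the calculated wavelengths, as though the lamina had 20–25 nm of extra thickness. That remains unexplained even after considering tilt and metal coating. If your species behaves similarly, look near 505–545 nm.

This is only a suspicion, since yours is another family and reports from other labs vary. Record the full 400–700 nm range, and collect matched sections and spectra for several thicknesses. Fit a wavelength offset, allowing that it may be zero, and see whether it predicts specimens left out.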